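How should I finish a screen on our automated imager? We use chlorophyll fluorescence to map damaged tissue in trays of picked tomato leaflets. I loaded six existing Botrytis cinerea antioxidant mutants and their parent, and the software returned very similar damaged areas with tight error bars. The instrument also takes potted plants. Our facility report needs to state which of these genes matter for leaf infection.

Use the pot setting before writing the report. A precise camera cannot recover a difference that the tissue barely expresses, and detached tomato can conceal defects visible on attached leaves of other species. Even ap1 mutants, easily dismissed as normal, can be attenuated.

1. Confirm that independent transformants agree and that germination and growth without stress are normal.

2. Image all strains in parallel on tomato and on attached bean, Nicotiana benthamiana and Arabidopsis. Schedule three runs, five plants per host and at least three inoculations per strain per plant.

3. Prepare ungerminated conidia at 100,000/mL, as pregermination increases oxidant tolerance. Bean and tomato receive 20 µL drops in Gamborg's B5 with 25 mM glucose. Arabidopsis needs B5 with 50 mM glucose and 0.3% agar. On N. benthamiana, set spore-bearing water-agar plugs over 10 µL of the bean medium.

4. Scan at 48–60 hours, checking the software's outlines against visible lesions. Subtract the droplet footprint and divide by the parent's mean for that host and run. Export the proportion of sites with lesions too, so that failed infections are counted.

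5. Model size using strain, host and strain × host, allowing for run and plant. A supported interaction calls for host-specific results. Limit any verdict of "dispensable" to the assays performed.

6. Inoculate wild-type and RBOHD activation-impaired Arabidopsis. Avoid the knockout if possible, because its growth and defence hormones are altered. Compute R = (mutant/parent on impaired plants)/(mutant/parent on wild type), with a confidence interval. This allows for the parent's own small gain. R above one supports a role for host oxidants, and rescue will probably be incomplete.

The host ranking has little evidence behind it, and inoculation formats differ between hosts. Pilot your own material, and scan attached tomato beside picked leaflets before blaming the species.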